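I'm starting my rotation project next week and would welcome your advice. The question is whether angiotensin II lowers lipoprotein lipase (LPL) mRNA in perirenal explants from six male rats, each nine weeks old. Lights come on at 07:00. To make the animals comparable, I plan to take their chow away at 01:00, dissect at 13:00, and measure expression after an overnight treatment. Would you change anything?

Keep 13:00, but leave the chow in until euthanasia. A 12-hour fast eliminates the response even at that otherwise suitable hour. Fat from fed rats shows LPL mRNA suppression when taken 6 or 12 hours after lights-on, though not detectably at lights-on or mid-dark, so avoid moving to dawn as well.

Hold preculture length steady; the importance of collection time after roughly two days in culture is unresolved. To get the comparability you want, split each fed rat's fat between vehicle and 1 µM angiotensin II for 12–24 hours, and compare within rats.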